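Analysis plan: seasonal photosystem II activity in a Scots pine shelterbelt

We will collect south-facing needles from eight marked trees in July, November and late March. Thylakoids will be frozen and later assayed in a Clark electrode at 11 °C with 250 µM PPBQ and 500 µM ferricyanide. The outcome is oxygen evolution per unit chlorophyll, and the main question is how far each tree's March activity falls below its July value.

Pine thylakoids consume oxygen in the light even with these acceptors, most strongly after cold acclimation. Air-saturated assays could therefore curtail July traces and reverse March traces, inflating the decline despite dark correction.

Every assay will be bubbled with nitrogen to zero oxygen before sample addition and again immediately afterwards in darkness. We will then seal without bubbles, promptly illuminate for 60 seconds, and compare early, drift-corrected net rates within trees. Because supporting evidence is limited, matched aliquots in air will test for interference, indicated by lower or falling traces.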